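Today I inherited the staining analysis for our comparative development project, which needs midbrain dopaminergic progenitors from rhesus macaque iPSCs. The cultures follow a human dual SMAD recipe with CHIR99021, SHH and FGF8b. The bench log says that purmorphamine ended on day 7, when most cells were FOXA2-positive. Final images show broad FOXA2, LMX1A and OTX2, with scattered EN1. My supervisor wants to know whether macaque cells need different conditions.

Purmorphamine stopped as soon as FOXA2 was widespread, and that catches my eye. In human cultures, continuing it can markedly raise EN1 while FOXA2, LMX1A and OTX2 percentages hold steady. I cannot assume the same for macaque, but I should check before blaming species, WNT or FGF8. I will compare day 7 withdrawal with exposure throughout patterning in at least three otherwise identical differentiations, harvested at the same age. I will choose by EN1/LMX1A double-positive cells among all nuclei, requiring preserved FOXA2, OTX2 co-expression and low GBX2 and KROX20.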